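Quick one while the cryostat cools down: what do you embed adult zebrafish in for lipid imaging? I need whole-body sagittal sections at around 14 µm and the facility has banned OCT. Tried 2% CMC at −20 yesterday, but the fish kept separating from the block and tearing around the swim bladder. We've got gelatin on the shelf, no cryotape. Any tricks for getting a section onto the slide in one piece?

Use 10% gelatin with 5% CMC in water, which supports the fish much better than 2% CMC. Plain 10% gelatin is a good alternative if the mixture is too thick to handle. Dissolve it at about 50 °C, let the bubbles clear and cool to around 37 °C.

Blot the fish thoroughly, since water and mucus form an icy layer that separates from the block. Trim the fins and coat it in medium before embedding. For the swim bladder, draw the air out of both chambers with a fine needle and gently refill them with warm plain gelatin. Freeze the mould in dry-ice-cooled isopentane, then give it at least 30 minutes in the cryostat.

Start at −20 °C with a fresh blade, the anti-roll plate and one slow, continuous stroke, leaving a few millimetres of medium around the fish. Go two or three degrees warmer if it shatters, or colder if the belly smears. If it still tears, rotate the block or accept 18 to 20 µm.

To transfer, guide the section by its border onto a prechilled slide, flatten it with a cold brush, then warm the back with a finger from one end. A warm slide makes it jump and fold. Keep some blank medium on the slide to identify background peaks.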